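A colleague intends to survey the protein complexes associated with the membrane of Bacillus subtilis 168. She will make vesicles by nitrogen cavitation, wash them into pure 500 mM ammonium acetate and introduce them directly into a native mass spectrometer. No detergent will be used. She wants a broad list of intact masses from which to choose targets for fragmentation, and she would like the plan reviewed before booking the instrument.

Add glycerol to 5% (v/v) after the last wash, keeping the ammonium acetate at 500 mM and bringing the protein to about 300 μg/mL. A 100 μL sample needs 30 μg of vesicle protein and 10 μL of 50% glycerol made up in the same buffer.

Washing into buffer alone is sensible for purified proteins, but it could shorten her list considerably. With E. coli vesicles, glycerol markedly raises the number of species detected using only in-source activation. The benefit is unproven in Bacillus, so she should use this composition as her starting point and confirm it against a small glycerol-free portion at unchanged settings.

For the survey, she can spray from uncoated 4–5 μm emitters with a platinum wire at 1.2–1.5 kV. Starting values on a Q Exactive UHMR are −160 V desolvation, 300 °C and 5 V in the collision cell. Deeply embedded proteins can stay invisible even when plentiful, so the list should report detections without claiming absences.

The plan should go ahead with glycerol written into the final dilution.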